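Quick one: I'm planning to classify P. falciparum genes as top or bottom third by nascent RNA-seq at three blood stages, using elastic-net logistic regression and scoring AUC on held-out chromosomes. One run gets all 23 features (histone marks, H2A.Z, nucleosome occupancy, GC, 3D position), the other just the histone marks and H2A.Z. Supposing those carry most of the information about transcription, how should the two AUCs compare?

Both runs use the same genes, labels and held-out chromosomes, so most errors should affect them alike. I want to check the ones that might not.

My first thought is that only the full model gets GC content explicitly. In such an AT-rich genome, GC affects amplification and mapping, so it could predict nascent read counts for technical reasons. To open a large gap, though, that bias would have to move many genes between the top and bottom thirds in a way the histone tracks cannot capture. Dropping the middle third makes that harder, and H2A.Z and several marks already covary with base composition. I would expect a small gain at most.

I also wonder whether a linear classifier would miss interactions, perhaps involving 3D position. A tree model might lift both AUCs, but changing the comparison would require substantial information unique to the omitted features, which goes against the supposition. The clearest positional signal, the clustering of silent heterochromatic genes, is largely redundant with H3K9me3 if that is among the marks. Meanwhile, 23 regularised features against a few thousand genes leave little room for overfitting to hurt the full model.

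So I expect the two AUCs to be very close at each stage, with the reduced model equal or slightly lower, by roughly 0.00 to 0.03, and occasionally ahead in a fold. That would show that histone marks and H2A.Z suffice for nearly all of this model's performance, although the other features could still be predictive on their own.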